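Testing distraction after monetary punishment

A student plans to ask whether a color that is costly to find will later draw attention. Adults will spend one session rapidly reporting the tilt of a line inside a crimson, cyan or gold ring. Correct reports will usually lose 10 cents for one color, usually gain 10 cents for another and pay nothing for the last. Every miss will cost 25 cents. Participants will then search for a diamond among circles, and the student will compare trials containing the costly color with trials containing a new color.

Any slowing in this design would be too hastily credited to punishment. Finding the costly color avoids a 25-cent charge, so attending to it pays. The comparison with a new color adds a second error, because merely having been a target can make a color distracting.

The charge is also unnecessary. In one session of speeded color search with 10-cent stakes and negative feedback for free misses, loss-color accuracy averages about two-thirds, near that for neutral, although it drops late. Revise the design as follows.

1. Give a $10 balance and run about 600 trials with an 800 ms deadline. Counterbalance the color roles and leave the payoff rules undisclosed.
2. Make correct loss-color responses pay −10 cents 80% of the time and +10 cents otherwise. Reverse this for gain, and pay nothing for neutral.
3. Remove the miss charge. Beep after errors and display "Too Slow" after timeouts, since it is unsettled whether responding survives silent misses.
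4. Always present the color with the fewest correct responses, breaking ties randomly. Counts will match to within one. Accuracy will still differ, and you will need roughly 20% more loss than gain trials.
5. Keep the diamond search unrewarded, and subtract response time with the trained neutral distractor from that with each other color. After such training, the gain color adds roughly 15 to 20 ms, while the loss color slows search no more than neutral.

Before the main study, pilot the complete training. Plot accuracy and timeouts by color, block and participant. Ask afterward which color lost money and whether it was skipped on purpose. Should responding collapse, the first things to try are lower stakes or fewer trials. Should neither behavior nor answers reveal learning, strengthen training before interpreting a lack of distraction. When either reveals learning and people still respond, proceed with matched counts.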